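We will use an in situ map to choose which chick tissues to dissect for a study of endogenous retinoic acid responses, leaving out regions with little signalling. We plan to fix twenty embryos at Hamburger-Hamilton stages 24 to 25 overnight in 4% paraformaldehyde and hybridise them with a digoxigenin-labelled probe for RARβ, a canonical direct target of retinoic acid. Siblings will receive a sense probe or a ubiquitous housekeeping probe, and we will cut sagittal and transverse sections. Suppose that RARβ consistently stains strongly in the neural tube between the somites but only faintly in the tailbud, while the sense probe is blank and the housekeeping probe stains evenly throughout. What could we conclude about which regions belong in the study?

The stain reports RARβ RNA, which lies several steps from retinoic acid itself. The ligand must be made, escape degradation, bind a receptor and activate this particular gene. Strong neural tube staining fits that chain, since the adjacent somites express the synthetic enzyme RALDH2. Faint staining could reflect a break anywhere along it.

Could the tailbud simply have lost its RNA or excluded the probe? Even housekeeping staining argues against both, and the blank sense control makes trapped probe an unlikely explanation for the trunk signal. A small, curved tailbud could be missed in one section, but two planes and consistent results across twenty embryos dispose of that. I accept that the transcript really is scarce there.

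What those controls cannot tell me is whether tailbud cells make as much RARβ per unit of retinoic acid as neural tube cells do. Induction depends on receptor complement, cofactors and chromatin, and RARβ enhances its own expression, which can magnify differences between tissues. Ligand in the tailbud could therefore act through other receptors on other genes while leaving little trace on this map.

That possibility matters at these stages. The younger tailbud is protected from retinoic acid by CYP26A1, which makes a faint signal look reassuringly familiar. By stages 24 to 25, however, chick axis elongation is ending, CYP26A1 and FGF8 have declined, and the tailbud expresses RALDH2 itself. Retinoic acid represses the FGF and Wnt programme that sustains its progenitors. Excluding it risks discarding a tissue with its own supply and an important endogenous response.

I would include the trunk neural tube and keep the tailbud too. I am confident that faint RARβ alone cannot justify exclusion, and think active tailbud signalling is likely. Before dropping any faint region, I would test freshly dissected, size-matched explants on retinoic acid reporter cells, with trunk tissue as the positive comparison, and retain those that show activity.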